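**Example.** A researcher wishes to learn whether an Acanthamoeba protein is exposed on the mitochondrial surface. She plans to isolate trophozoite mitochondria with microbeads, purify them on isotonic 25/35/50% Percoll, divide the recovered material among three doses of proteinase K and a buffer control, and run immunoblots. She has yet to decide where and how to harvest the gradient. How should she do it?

When a protocol combines proteolysis with separation by buoyancy, ask what state the particles are in as they separate. Those already cut free of light adhering material may lie deeper than expected. This is probably why predigested Acanthamoeba mitochondria, though intact, reach the 35%/50% boundary.

For that to happen, the enzyme must act before the spin. Here it first meets the mitochondria after they have left the gradient, so they will band in the ordinary place, which microbeads do not alter.

She should insert a syringe needle through the wall at 25%/35% and remove about 2 mL. After adding 12 mL of isotonic buffer without inhibitors and pelleting for 10 minutes at 15,000 g, she can resuspend gently and set up her digests.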